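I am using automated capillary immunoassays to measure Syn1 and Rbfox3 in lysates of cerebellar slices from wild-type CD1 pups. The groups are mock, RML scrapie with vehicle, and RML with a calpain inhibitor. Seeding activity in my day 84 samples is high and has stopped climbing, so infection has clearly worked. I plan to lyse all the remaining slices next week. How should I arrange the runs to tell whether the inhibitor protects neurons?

Your seeding activity has only just levelled off, which suggests detectable damage is still about two months away. These slices roughly follow the living mouse, with a prion plateau near week 11 and neuronal and synaptic loss from about week 20. Lysing now could make a good inhibitor look useless.

Keep dosing, since healthy cultures can last 24 weeks. Lyse on days 140 and 168, making 168 primary, and include all groups in each run. The timing rests on limited imaging evidence, so confirm that infected vehicle lysates fall below age-matched mocks before judging protection.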